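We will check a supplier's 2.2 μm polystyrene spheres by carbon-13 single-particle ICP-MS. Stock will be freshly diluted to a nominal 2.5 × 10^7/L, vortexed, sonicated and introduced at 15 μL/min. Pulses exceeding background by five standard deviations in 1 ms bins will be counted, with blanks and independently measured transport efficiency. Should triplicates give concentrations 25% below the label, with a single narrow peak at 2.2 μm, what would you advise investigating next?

My first thought is that spheres arriving together could be counted as one. However, this feed delivers about six spheres per second, so even with perfect transport, only about 0.6% would share a 1 ms bin with another. Clumps could remove more counts, but a 25% deficit would require, for example, half the spheres to be paired. Doublets carry twice the carbon and would appear near 2.8 μm, so the single narrow peak argues against that.

Next I consider what the water and containers do. Dilution also dilutes any stabilising surfactant, leaving only about 0.15 μg of polystyrene per millilitre exposed to tubes, tips and slowly flushed uptake tubing. Sticking could plausibly remove a quarter while leaving the survivors' size unchanged. Settling, at roughly 0.5 mm per hour, should matter little in a freshly mixed vial.

I also wonder what was used to measure transport efficiency. A spray chamber can pass micrometre spheres less efficiently than gold nanoparticles or dissolved standards. An actual efficiency of 30% against an assumed 40% would explain the whole deficit.

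I would therefore investigate sphere recovery and the true stock concentration, and leave coincidence and aggregation aside. I would count the well-mixed stock and the working dilution independently, by counting chamber or volumetric flow cytometry, and run number-certified spheres of similar size through the whole procedure. A low stock count points to the supplier, a loss on dilution points to handling, and correct counts in both point to uptake tubing or transport.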